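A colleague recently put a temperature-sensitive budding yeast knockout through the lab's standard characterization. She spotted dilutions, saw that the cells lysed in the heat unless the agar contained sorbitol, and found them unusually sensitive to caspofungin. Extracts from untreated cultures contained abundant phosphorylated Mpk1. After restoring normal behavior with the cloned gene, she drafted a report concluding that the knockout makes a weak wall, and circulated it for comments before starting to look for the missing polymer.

Every assay in this report responds to the balance between wall strength and internal pressure, and none shows which side has changed. Yeast that cannot release glycerol develop high turgor and survive by reinforcing the wall. They keep Mpk1 active, suffer when caspofungin prevents reinforcement, and burst in the heat unless sorbitol offsets the pressure. Her conclusion could therefore be backwards, and complementation only confirms which gene is involved.

Before any polymer analysis, she should suspend washed log-phase knockout and wild-type cells in water at about 0.7 A600, with and without 150 µg/ml Zymolyase 20T, and track the fraction of starting absorbance remaining. She should also determine intracellular glycerol in unstressed cells, corrected for culture density, with fps1Δ as the high reference.

Most importantly, she should block glycerol synthesis by deleting GPD1 and GPD2 together, as either alone may leave the lysis intact. She can then repeat her heat, drug and Mpk1 assays, ideally in homozygous diploids, where lysis is clearer and suppressors arise less readily.

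Her interpretation stands if digestion is fast, glycerol is ordinary and the phenotypes persist. Slow digestion with excess glycerol and relief of the phenotypes would move the gene to glycerol homeostasis. Digestion cannot decide alone, because a defective wall can be remodeled into an enzyme-resistant one.

A glycerol result would call for a double mutant with fps1Δ, grown at a semi-permissive temperature near 34.5°C. Growth worse than that of fps1Δ suggests overproduction, while no added defect suggests impaired export through Fps1. Labeled glycerol efflux after hypo-osmotic shock, corrected for loading, provides confirmation. Suppression by multicopy FPS1 and tolerance of 5–10 mM arsenite would also favor low channel activity, even if Fps1 protein is plentiful.

How often pressure explains such mutants is unknown, and the turgor itself has only been inferred. For now, her report should describe constitutive wall stress and name both possible causes.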